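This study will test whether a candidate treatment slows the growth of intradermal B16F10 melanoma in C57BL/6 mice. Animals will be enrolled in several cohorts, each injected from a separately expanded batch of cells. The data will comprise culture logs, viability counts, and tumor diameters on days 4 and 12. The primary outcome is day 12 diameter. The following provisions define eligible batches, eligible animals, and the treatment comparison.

Batch eligibility will depend chiefly on culture history and pellet color. A qualifying batch must have been split initially at 50–60% confluence, remained under 80% across three to five passages, and yielded gray-to-white pellets throughout. A black pellet will trigger disposal and a restart from frozen stock. Viability must reach 95%, but will never override color, because overgrown, darkened cells score as alive despite their reduced ability to form tumors. Admitting them would produce small or absent tumors that could be mistaken for treatment responses.

Mice aged seven to nine weeks, without dark shaved skin, will receive 2 × 10^5 viable cells. Those with tumors under 2 mm on day 4 will be excluded before randomization. Unless more than 90% exceed 2 mm, we will audit color, density, counts, viability, and injection depth.

Treatments will be compared within cohorts, with group sizes allowing for untreated diameters of roughly 5–15 mm.

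Color serves as a marker, supported by one laboratory's observations, and melanin is not established as the cause. We will therefore report control diameters alongside each batch's color.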